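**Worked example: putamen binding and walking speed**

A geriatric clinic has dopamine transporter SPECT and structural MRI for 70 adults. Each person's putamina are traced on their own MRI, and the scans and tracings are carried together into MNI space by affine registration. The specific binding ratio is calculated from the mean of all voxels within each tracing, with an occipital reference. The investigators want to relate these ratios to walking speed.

Rescaling these regions for head size would spoil a sound measurement. Affine registration does leave small-headed people with oversized striata, which inflates binding when a fixed number of hottest voxels is averaged. That count should be multiplied by DET^0.6, where DET is the native-to-template determinant. Here, however, each tracing stretches with its own putamen, and every voxel inside is averaged. The same tissue is sampled whatever the enlargement. Keep the ratios as calculated, (putamen mean / occipital mean) − 1, and proceed to the walking-speed analysis.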